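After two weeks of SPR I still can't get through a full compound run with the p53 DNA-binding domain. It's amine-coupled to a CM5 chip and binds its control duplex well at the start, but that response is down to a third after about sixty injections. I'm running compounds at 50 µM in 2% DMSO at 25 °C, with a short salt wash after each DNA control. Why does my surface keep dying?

Most likely the p53 is unfolding on the chip. The isolated domain is only marginally stable, and hours at 25 °C after acidic amine coupling can steadily inactivate it. Compounds that stick or react are the next suspect, followed by oxidation or zinc loss.

To distinguish them, run your usual schedule on a fresh surface with only DMSO blanks and DNA controls. A similar decline implicates the protein or conditions. Sudden drops after particular compounds in your old runs identify those as culprits.

For the next run, I would make these changes:

- Run at 10 to 15 °C, with 150 mM NaCl, 0.05% Tween 20 and 0.5 mM TCEP. Avoid EDTA, which is in HBS-EP and can strip the structural zinc.
- Dilute the protein just before coupling, at the highest pH that still preconcentrates it.
- Prescreen for sticky compounds, and run those and any electrophiles last.
- Omit the salt wash if the DNA dissociates unaided.

If it still fades, capture biotinylated Avi-tagged protein on streptavidin, or use the stabilised quadruple mutant if your project allows. You can also split the library across fresh surfaces. Inject the DNA control every ten cycles to correct for modest decay, and retest hits early on a new surface.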